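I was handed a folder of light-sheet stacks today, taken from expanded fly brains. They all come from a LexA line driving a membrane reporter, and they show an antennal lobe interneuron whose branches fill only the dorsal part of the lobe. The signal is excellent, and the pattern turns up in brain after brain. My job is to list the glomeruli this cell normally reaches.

All these brains share one driver. If it stunts the cell, every stack could repeat the defect, and excellent signal would only show it clearly. I don't know whether this line does that, so I'll check whether the known types it labels are shorter here than in other lines. Then I'll find my cell with an unrelated driver, keeping the reporter protein and protocol constant and matching it by soma and tract. If it stays dorsal, I'll accept that. Until then, my list is specific to this line and possibly incomplete.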